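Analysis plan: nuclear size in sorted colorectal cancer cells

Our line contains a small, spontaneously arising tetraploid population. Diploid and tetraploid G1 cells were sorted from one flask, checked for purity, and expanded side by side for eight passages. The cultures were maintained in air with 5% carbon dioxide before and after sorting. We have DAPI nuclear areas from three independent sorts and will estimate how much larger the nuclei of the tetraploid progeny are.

The usual approach normalizes to the sorted diploid siblings, which can mislead when the source culture has been through severe hypoxia. Such diploids may develop enlarged nuclei over later passages and hide the difference, so a never-exposed, passage-matched reference is needed.

These cultures had normal oxygen throughout, and the diploid siblings already meet that description. We will therefore proceed as usual. For each sort, we will divide the median tetraploid nuclear area by the median diploid area at passage eight, then report the three ratios alongside the distributions.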